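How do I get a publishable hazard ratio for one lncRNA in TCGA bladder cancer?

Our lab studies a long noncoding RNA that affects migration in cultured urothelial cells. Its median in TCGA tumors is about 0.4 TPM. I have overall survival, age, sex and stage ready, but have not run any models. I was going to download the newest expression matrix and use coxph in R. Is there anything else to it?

The usual route is to take the newest matrix and report one hazard ratio, which conceals how much that number depends on read processing. For a gene this faint, standard quantifications of the same patients can correlate at only about 0.4 and support different survival conclusions. Annotation and read assignment are plausible causes, and changing the log transformation cannot restore the ranks. Run the analysis on two sources.

1. From UCSC Xena, download the GDC STAR values, in log2(TPM + 1), and the legacy RSEM values, in log2(normalized count + 1). Log neither again. If the older annotation lacks your lncRNA, find another quantification, checking that it is not a redistributed copy of the first.
2. Write down which is primary before you look at outcomes.
3. Match primary tumors by patient, and by aliquot where possible. Keep only patients found in both.
4. Calculate Spearman and Pearson correlations and the fraction falling on the same side of the median. Chance gives about 50%.
5. Within that matched set, convert each source to z = (x − mean)/SD, since their log units are not comparable.
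6. Fit `coxph(Surv(time, event) ~ z + age + sex + stage)` to each, using exactly the same patients. If a covariate violates proportional hazards, stratify on it in both.
7. Report both hazard ratios, their intervals and the agreement statistics, with pipelines and releases.

Similar directions and sizes justify saying the association is robust to the processing tested. If conclusions differ, keep your primary estimate and call it processing-sensitive. Never switch to whichever is significant. One significant result beside one nonsignificant result also does not prove that the estimates differ.

The evidence behind this advice is narrow. It establishes no firm TPM cutoff, does not identify the more accurate source, and cannot exclude specimen differences, so see what step 4 shows for your gene. Replication needs different patients, and if you choose a microarray cohort, first confirm that it has a probe for your lncRNA.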